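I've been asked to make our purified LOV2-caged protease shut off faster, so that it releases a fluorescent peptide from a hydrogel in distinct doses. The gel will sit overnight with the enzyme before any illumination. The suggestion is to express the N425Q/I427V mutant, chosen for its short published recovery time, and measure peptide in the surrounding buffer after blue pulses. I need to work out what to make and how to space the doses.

The overnight wait is my main concern, as anything cleaved then is gone for good. N425Q/I427V gives LOV2–Cre pronounced dark activity in yeast, and other fast and slow mutations do too. If the residues that tune recovery also keep Jα docked, my protease could be partly uncaged all night. Different labs get different results, so I need to see for myself.

I'll purify several variants and the parent, then load matched gels at equal enzyme concentration. Each gets a pulsed sample and a covered one, held for the same time at the same temperature. I'll tabulate release in darkness separately and reject anything leaky or unresponsive.

Less peptide after pulsing could simply mean a poorer protease. I'll therefore compare survivors with the parent using 10- and 60-second periods, lit 10–50% of the time. Faster shutoff should show as a deficit under sparse light that closes toward 50%.

I'll space doses from those data, since the published time measures the isolated domain. If no mutant passes, I'll use the parent with longer gaps.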